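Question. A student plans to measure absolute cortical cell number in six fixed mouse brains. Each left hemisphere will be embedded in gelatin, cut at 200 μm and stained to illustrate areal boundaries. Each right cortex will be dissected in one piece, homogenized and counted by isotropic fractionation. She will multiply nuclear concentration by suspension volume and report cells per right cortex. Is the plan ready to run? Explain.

Model answer. Sectioning alongside absolute counting raises the question of recovery, because material handled as many fragments can dwindle through repeated small losses. That probably explains why sectioned, microdissected cortex can sum to 25-30% below intact tissue, even without washes or visible loss. Such counts need calibration against the unsectioned opposite hemisphere, or a borrowed factor near 1.4 for a similar workflow.

For this to matter, however, the counted tissue must itself be subdivided. Her sections supply only pictures, and every count comes from a cortex homogenized whole.

The plan is therefore ready. Applying 1.4 would inflate her result by 40%. She should make a uniform suspension of known volume, count aliquots, multiply the mean concentration by that volume, and report the totals without correction.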